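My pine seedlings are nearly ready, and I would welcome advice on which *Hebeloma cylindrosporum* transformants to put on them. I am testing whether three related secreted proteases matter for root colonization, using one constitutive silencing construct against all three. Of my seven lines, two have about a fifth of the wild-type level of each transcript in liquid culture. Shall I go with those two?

Measure all three transcripts in colonized pine roots before you drop any line. Silencing seen in liquid can disappear in a host, and a target may even overshoot wild type. That is known from only a few pathogens, so let your roots decide. Put all seven lines, the parent and an empty-vector strain on at least three seedlings each per harvest, sampling early and late. Using fungus-specific references, compare each gene with the parent at the same harvest. Keep independent lines in which all three stay low, and make no claim about a gene that escapes.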